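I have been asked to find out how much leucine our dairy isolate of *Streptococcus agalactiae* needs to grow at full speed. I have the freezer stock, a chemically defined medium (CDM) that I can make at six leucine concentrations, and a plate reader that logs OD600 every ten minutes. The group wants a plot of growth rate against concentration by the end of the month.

My instinct is to give the cells a couple of nights in CDM to settle in. But what would I be measuring afterwards? In this species, CDM can enrich mutants of FabT, the repressor of fatty acid synthesis, to a fifth of the population or more within one to three overnights. My curve could overstate wild-type growth, and each replicate could carry its own mutation. That selection has not been seen in Todd Hewitt broth (TH), so I should keep the cells there until the last moment.

I will streak on TH agar and grow three colonies separately in TH overnight. Next morning I will dilute into fresh TH, harvest near OD600 0.4 and freeze reference pellets. After two washes in CDM lacking sugar and leucine, I will inoculate at about 0.05, including leucine-free and sugar-free wells to reveal background growth.

The cells can settle in the plate. I will skip the first one or two doublings, fit the straight part of ln(OD) against time, and record lag separately. Only if there is no steady slope will I add two or three doublings in CDM on the same day. I will tally generations as log2(final OD/starting OD), summed over every CDM step.

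Mutants could still rise in the wells, so I need Sanger reads of *fabT* from the inocula and each condition's endpoints, using whole populations. I am looking for overlapping traces or double peaks, where mutant height divided by the sum of both heights estimates the fraction. Variants each below about 15–20% can hide. If a well takes off late or departs from its replicates, I will regrow it in TH and retest it, because adjustment should reset while a mutation persists.

The evidence covers only one strain background and one recipe. Before ever allowing CDM overnights for this isolate, I would confirm that triplicates stay wild type after one and three passages in both media.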